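Reading hastily, I'd take high phosphatase activity in a mouse kidney as proof that a phosphatase reporter gene was on, since heat and an inhibitor supposedly silence the animal's own enzymes. But some unidentified kidney enzyme survives both, and a tissue-specific promoter ends up looking leaky.

My other reading concerns killing selected liver cells through a receptor gene held off by two stop signals. Mice with only one stop removed should be unharmed, yet prolonged treatment can scar their livers, possibly through leakage past the other. In both cases, something counted as silent is still contributing.

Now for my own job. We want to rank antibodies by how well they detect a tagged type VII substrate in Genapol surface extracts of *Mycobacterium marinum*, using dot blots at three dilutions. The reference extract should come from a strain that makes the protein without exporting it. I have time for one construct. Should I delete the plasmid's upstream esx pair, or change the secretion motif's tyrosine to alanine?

Either way I'd be treating an intervention as total, and anything escaping it would enter my reference. The substitution is my version of the heat step or the lone stop, and extractable mutant protein is what gets through. A good antibody would then light up both dots, and I'd discard it as nonspecific.

The mouse cases share only that pattern, and can't choose my construct. What decides it is a particular fact about this system: a motif mutant can be absent from the medium yet about as extractable as wild type, while losing the esx pair can clear both fractions. The evidence is narrow and the mechanism open.

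I'll make the deletion, preserving the promoter and the substrate's ribosome-binding site, coding region and tag. Before screening, I'll blot cells, medium, extract and pellet for the tag, a lysis marker and PE_PGRS surface proteins. I need clear substrate in the cells, none in medium or extract, and normal PE_PGRS extraction.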